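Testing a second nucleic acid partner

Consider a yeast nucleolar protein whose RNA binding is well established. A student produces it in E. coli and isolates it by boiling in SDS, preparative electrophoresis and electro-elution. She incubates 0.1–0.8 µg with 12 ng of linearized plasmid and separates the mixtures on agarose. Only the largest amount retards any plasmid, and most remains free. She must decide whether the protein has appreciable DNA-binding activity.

Harsh purification does not guarantee an empty binding surface. RNA from the expression host can persist and make a capable DNA binder look feeble. The loss can be severalfold, although its frequency across proteins is unknown and each preparation needs a direct test.

1. Treat one aliquot with RNases A and T1 (initially 0.5 and 20 units per 500 ng protein) for 30 minutes at 37°C. Give a matching aliquot buffer only.
2. Establish that the treated protein remains dissolved and that its RNA has gone. Use both stained agarose and A260/280, aiming for about 0.5–0.7 after clearing the fragments. Where digestion is incomplete or causes precipitation, try anion exchange or on-column 4–8 M urea washes and refolding.
3. Repeat the titration with the two aliquots side by side.
4. Load plasmid alone, plasmid with each amount of RNase carried over, and both aliquots without plasmid. These expose shifts caused by RNase A and bands of host DNA.

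A stronger shift after digestion, with clean controls, indicates that RNA was concealing DNA binding in vitro.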